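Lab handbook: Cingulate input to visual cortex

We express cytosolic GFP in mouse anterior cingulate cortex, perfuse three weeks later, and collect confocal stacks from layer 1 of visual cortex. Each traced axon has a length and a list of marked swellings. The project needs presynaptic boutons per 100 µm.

1. Label count over length, N/L, "raw varicosity density", because swellings can lack synapses and smooth shafts can carry them.
2. Don't treat size as proof, since even large swellings can be non-synaptic.
3. Check the same axons by electron microscopy, because labs' results differ and no universal correction can be assumed. Measure p, the fraction of swellings with synapses, and s, the fraction of presynaptic sites detected optically.
4. Calculate pN/(sL), which corrects both errors.
5. Without calibration, report N/L with a sensitivity range from stated p and s values, since the errors needn't cancel.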